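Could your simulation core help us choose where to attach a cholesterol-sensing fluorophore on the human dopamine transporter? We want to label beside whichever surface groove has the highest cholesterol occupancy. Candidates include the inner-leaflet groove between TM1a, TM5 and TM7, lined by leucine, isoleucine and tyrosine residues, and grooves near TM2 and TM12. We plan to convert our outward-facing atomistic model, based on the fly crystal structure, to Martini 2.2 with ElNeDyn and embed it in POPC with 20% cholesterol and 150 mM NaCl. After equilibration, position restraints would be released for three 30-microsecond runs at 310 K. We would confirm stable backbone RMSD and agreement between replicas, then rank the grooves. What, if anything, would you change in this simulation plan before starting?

With cholesterol making up a fifth of the membrane, supply should not limit you. Martini lipids diffuse at tens of square nanometres per microsecond, so each groove should meet cholesterol within tens to hundreds of nanoseconds. If visits last up to a microsecond or so, ninety microseconds gives enough exchanges to separate clearly different sites. I would not lengthen the runs.

The elastic network will prevent large conformational changes, but that is acceptable for ranking an outward-facing structure. Plain POPC is likewise a reasonable simplification for choosing a labelling position.

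The faster process concerns me more. ElNeDyn holds the backbone, while leaving side chains considerable freedom to swing. Once position restraints are released, they can reorient within nanoseconds, well before cholesterol has sampled the surface. Your TM1a groove is shaped by leucine, isoleucine and tyrosine, whose coarse beads could pack together and fill the space that cholesterol needs. A bias of only two or three times the thermal energy would change the binding odds roughly tenfold, enough to reorder the candidates.

That is a risk rather than a demonstrated fault in your model, but your proposed checks would miss it. Backbone RMSD is kept low by the network, and all three replicas could promptly adopt the same wrong packing and agree beautifully. Freezing the side chains would introduce the opposite bias, favouring grooves already moulded around sterol in the fly crystal.

I would therefore add soft side-chain orientation dihedrals throughout the protein, fitted to a few hundred nanoseconds of atomistic membrane simulation, and retain them during your three production runs. First check in a short pilot that each groove's width matches its atomistic range. Also tighten the constraint solver, since Martini 2 cholesterol can cool artificially under default settings. I am fairly confident this makes the ranking more trustworthy, though grooves with similar occupancies will remain effectively tied, and I would not yet predict the winner.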